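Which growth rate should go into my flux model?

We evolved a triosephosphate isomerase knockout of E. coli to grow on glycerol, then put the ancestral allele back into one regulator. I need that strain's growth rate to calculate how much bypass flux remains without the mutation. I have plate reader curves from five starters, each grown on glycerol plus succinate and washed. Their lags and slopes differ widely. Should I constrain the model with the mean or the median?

Use neither yet, because those slopes may belong to new mutants. Your revertant retains its other adaptations, and a starter containing glycerol can enrich cells that have regained the bypass, even with succinate present. Washing keeps those cells, so your model would assign their flux to the ancestral allele.

Remeasure using starters without glycerol. Try M9 with 40 mM succinate and roughly 5 to 10 mM xylose. That recipe is unvalidated for your knockout and could also reward the bypass, so compare it with other sugars. Pick a medium that supports both strains, preserves the parent's phenotype, and minimizes escape.

Grow about eight verified colonies separately, alongside the evolved parent. Wash three times, inoculate 20 mM glycerol medium at OD600 0.01, and follow individual curves for at least five days, with supplemented viability controls. Sequence the whole regulator gene from growers, then their genomes if it is unchanged and growth repeats.

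Fit a rate only to uniform growth without new mutations. If viable revertants stay flat while the parent grows, model them as showing no detectable growth.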